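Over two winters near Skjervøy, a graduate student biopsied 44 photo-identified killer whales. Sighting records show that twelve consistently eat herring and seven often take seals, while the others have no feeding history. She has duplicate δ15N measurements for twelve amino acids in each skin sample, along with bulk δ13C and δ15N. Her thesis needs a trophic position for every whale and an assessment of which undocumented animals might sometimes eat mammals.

**1. Which equation should she use, and what must she establish before trusting it?**

She should try the proline–phenylalanine equation, TP = 1 + (Pro − Phe − 3.1)/4.5. The standard glutamic acid version puts killer whales about two levels too low, because Glu − Phe grows less per trophic step than it assumes.

Proline gives plausible positions in Norwegian killer whale skin, but it lacks support from feeding trials, has a mixed record across labs and can misrank species. She must therefore test it on her nineteen documented whales first. Their expected TP is one plus the diet-weighted mean TP of their prey. If the estimates miss badly, she should not rely on them.

**2. How does she get from measurements to defensible estimates?**

She discards peaks smaller than the size at which duplicates start to disagree. She then applies 4.5‰ per step to every whale, repeating with 5.5‰ only as a sensitivity test, since that value was fitted retrospectively to fish-eaters.

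With analytical standard deviations sPro and sPhe, her uncertainty is SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, or about 1.5 levels at TP 4. Much of this is shared within one population and tissue, so her comparisons belong there.

If phenylalanine varies, she regresses Phe + Lys against bulk δ13C and δ15N. Strong relationships suggest different baselines. Weak ones among whales sharing waters favor enrichment through diet.

**3. How can she look for occasional mammal-eaters?**

TP and Glu − Phe can both miss them, and threonine is undependable in skin. She should cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values, using Euclidean distance and complete linkage, then label the clusters from her documented whales. Some assignments will be wrong, and seal meals from before the last few months may leave no trace.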